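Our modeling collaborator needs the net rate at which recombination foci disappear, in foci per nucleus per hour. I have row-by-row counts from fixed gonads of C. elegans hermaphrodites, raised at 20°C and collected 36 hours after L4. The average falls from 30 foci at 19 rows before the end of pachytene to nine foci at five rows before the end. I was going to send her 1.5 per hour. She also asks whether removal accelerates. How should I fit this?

Your counts fall entirely within the final 20 rows of pachytene, where nuclei are slowing down. The figure of 1.5 treats 14 rows as 14 hours, but speed is only about 0.79 rows per hour until row 12 and 0.57 afterward.

Rebuild the time axis before fitting. For a position r rows from the end, use t = (19 − r) ÷ 0.79 down to row 12. Beyond that, use t = 8.9 + (12 − r) ÷ 0.57. Row 5 then falls at about 21 hours, so losing 21 foci means a net rate near one per nucleus per hour. Your original value is about 50% too high.

Next, fit counts against t and compare the early and late slopes. Steady removal looks steeper per row in late pachytene simply because nuclei spend longer in each row, so a plot against position could suggest acceleration where there is none.

Tell her that these speeds rest on sparse data. To firm them up, photoconvert narrow Dendra2-H2B bands in each region of your strain and divide their displacement by the elapsed time about ten hours later.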